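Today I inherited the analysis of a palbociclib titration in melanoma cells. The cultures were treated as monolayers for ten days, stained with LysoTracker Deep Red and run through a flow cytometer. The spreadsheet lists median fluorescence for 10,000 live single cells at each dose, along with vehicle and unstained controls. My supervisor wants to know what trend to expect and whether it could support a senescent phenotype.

Each value arises from dye held in the acidic compartments of individual living cells. If I were summing fluorescence over briefly treated spheroids, lost growth would pull the total down and I would read it as viability. These are medians per live cell, so the amount of tissue does not enter into them. I can use the usual interpretation and expect a rise if senescence expands the lysosomal compartment. I will subtract background, plot fold change over vehicle, and seek confirmation from senescence-associated β-galactosidase staining and lasting loss of proliferation.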